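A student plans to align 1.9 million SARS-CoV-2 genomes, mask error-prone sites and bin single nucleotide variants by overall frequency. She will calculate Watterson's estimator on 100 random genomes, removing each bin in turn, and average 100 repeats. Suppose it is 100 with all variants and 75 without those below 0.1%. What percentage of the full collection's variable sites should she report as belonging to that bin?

Watterson's estimator divides the number of variable sites by a constant set by sample size, about 5.18 for 100 genomes. The drop from 100 to 75 therefore means that the rare bin accounts for about 130 of the 518 variable sites in an average subsample, or 25%.

Would that share carry over to the whole collection? It would if all bins were detected equally well, but they are far from it. A variant at 5% is almost always sampled, one at 0.1% appears in about 10% of draws, and a singleton appears in about one draw in 19,000. Those 130 sites thus represent well over a thousand rare sites, and probably many thousands. Averaging repeats improves precision without removing this bias.

She should report 25% only as the bin's share in 100-genome samples. The full collection's percentage will be much higher, probably a large majority, but these two numbers cannot determine it. She should count the sites in that bin directly in the masked alignment and divide by all variable sites.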